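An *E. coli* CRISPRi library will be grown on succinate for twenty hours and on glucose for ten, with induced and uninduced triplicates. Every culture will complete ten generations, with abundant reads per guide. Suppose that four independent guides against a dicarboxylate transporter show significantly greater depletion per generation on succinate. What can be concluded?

An off-target effect is the first worry, but agreement among four independent guides makes that very unlikely.

The unequal incubations suggest another: converting between exposures by a fixed rule shifts any error in that rule into the comparison. When screens span different generation numbers, nonlinear depletion can thus yield false condition-specific hits, and strain doublings may need aligning by cyclic LOESS before counts are rebuilt and tested.

That artefact requires different generation numbers, however, and here only the hours differ. Both sets of fold changes are divided by ten, so nothing is extrapolated from one run length to another. The ordinary medium-by-induction test on the original counts is appropriate, and supports the conclusion that this knockdown costs more on succinate.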